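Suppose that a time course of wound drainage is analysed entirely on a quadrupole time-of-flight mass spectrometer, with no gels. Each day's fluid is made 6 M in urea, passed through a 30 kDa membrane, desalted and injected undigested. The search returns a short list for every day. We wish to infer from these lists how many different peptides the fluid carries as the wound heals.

The usual approach equates list length with richness, which ignores recovery. A peptide present in amount A reaches the instrument as r × A, where r is the recovered fraction. Detection requires r × A to exceed a threshold. Urea alone recovers peptides poorly, so lists shorten whichever detector follows.

The remedy must therefore raise r at the filter. Re-extract one sample in urea containing 0.05% RapiGest or 0.1% trifluoroacetic acid, added before filtration, beside a urea-only control. Use the buffer yielding the most unique peptides for every day. Absolute recovery still remains unknown.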